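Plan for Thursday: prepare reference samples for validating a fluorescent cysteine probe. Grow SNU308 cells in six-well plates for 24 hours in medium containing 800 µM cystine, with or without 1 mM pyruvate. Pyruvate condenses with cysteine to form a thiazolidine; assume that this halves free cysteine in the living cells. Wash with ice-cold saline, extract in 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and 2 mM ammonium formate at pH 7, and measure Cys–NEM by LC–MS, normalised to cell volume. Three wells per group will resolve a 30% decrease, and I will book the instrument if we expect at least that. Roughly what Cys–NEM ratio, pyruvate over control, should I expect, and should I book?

A halving in the cells gives me a ratio of 0.5 only if extraction preserves the distinction between free cysteine and cysteine held in the thiazolidine. I need to compare what NEM can capture immediately with what it can capture before the sample is injected.

First I check whether the reagent runs out. A million cells occupy about 2 µL, so even 10 mM total small thiols amounts to 20 nmol. Half a millilitre of extractant holds 250 nmol of NEM, roughly a tenfold excess. Free cysteine should be captured within seconds to minutes, with plenty of NEM left over. Cystine carried over from the medium has no free thiol, so it adds little, and normalising to volume handles modest growth differences.

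The leftover NEM is what troubles me. The thiazolidine forms reversibly, and opening its ring exposes a thiol. Extraction dilutes cellular pyruvate a few hundredfold, favouring dissociation, while NEM irreversibly removes every thiol-bearing cysteine released. Equilibrium therefore runs towards converting the adduct pool into Cys–NEM. If control cells contain 100 units of free cysteine, and treated cells contain 50 free and 50 bound, complete release gives 100 in both. Continued cystine uptake could even make the treated total larger.

Could slow ring opening save the measurement? Cold methanol will slow it, but this ketone-derived adduct is relatively labile, and I would guess at minutes to hours near neutral pH. The extract stays with excess NEM through scraping, spinning and the autosampler queue, with no step to stop the reaction. Release of just 40% of the adduct brings the ratio to 0.7, using up my entire margin. More wells would not correct that bias.

I expect a Cys–NEM ratio of about 0.9, close to no change, and I will not book. The risk is that NEM recovers cysteine from the thiazolidine during processing and hides a real halving. I am moderately confident the measured decrease would fall short of 30%, although the release rate is my estimate.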